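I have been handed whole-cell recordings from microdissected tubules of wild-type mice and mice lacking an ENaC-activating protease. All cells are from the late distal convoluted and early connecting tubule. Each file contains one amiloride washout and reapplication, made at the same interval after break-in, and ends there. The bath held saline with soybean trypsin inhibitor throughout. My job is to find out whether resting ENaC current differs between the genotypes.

A hasty verdict would wrongly reject these files for lacking mock-treated cells. I would need those, along with a fixed early reading, if I were following a trypsin response, which peaks and decays and, in more distal segments, rides on a spontaneously rising current. But these recordings end after one equally timed baseline measurement. There is no peak to miss or before-and-after ratio to inflate. I will subtract blocked from unblocked current as usual and compare the genotypes, accounting for cells that share a mouse.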